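How can a DNA fragment look perfect and still fail? I have been reading about plasmid assembly in yeast, where pieces join through matching ends. A long PCR product can run at the right size yet assemble poorly, probably because its ends are incomplete. Routine gels cannot resolve so small a loss. More generally, sorting by one property lumps together whatever is alike in that property.

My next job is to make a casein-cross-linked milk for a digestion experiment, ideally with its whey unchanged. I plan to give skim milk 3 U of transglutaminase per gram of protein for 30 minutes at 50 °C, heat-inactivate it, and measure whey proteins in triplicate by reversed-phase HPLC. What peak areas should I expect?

I would also be judging intactness from one coordinate, in a mixture of original and altered molecules. My whey peak corresponds to the convincing DNA band. The match is imperfect, since my extra material may come from a different protein, the much more abundant casein. A little cross-linked product eluting there could outweigh a real whey loss, and I would attribute every change in digestion to casein.

So I should be prepared for steady or larger peaks. Under these conditions they can rise as whey monomers disappear, probably through co-elution, and they cannot tell me that the whey is unchanged.

I will make a 0, 1, 2 and 3 U/g series and divide each area by the heated, enzyme-free control. Ratios above one, beyond repeatability, mean interference, while ratios near one settle nothing. Before digesting anything, I will run the series on non-reducing 4–20% SDS-PAGE with standards and look for whey bands weakening with dose.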